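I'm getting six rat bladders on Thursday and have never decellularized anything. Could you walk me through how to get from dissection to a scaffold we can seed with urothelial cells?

I'd open the bladders into sheets and shake them in deoxycholate, which takes about four days. If Thursday is rushed, freeze them at −80°C after dissection and start Monday.

1. Cut at the neck, collect into cold PBS, and trim the fat. Slit open and notch asymmetrically to identify the luminal side. Keep one untreated as your control.

2. Shake in sterile water for 2 hours, using 20 mL each at about 100 rpm.

3. Shake in 2% sodium deoxycholate in water for 4 hours at room temperature.

4. Rinse three times in water, then wash overnight in PBS with antibiotics.

5. Treat with DNase I at 50 to 100 U/mL, with magnesium and calcium, for 3 hours at 37°C.

6. Wash in cold PBS for 48 hours with several changes, since leftover detergent kills cells.

7. Check two scaffolds for absent nuclei by DAPI and DNA below 50 ng per mg dry weight. If they fail, repeat steps 3 to 6 on the rest.

8. Disinfect in 0.1% peracetic acid for 2 hours, rinse in sterile PBS until neutral, and soak overnight in medium.

9. Seed the luminal side with about 500,000 cells per square centimeter in a small volume, topping up after 3 hours.

A sterile cloning ring stops the sheet curling and keeps the cells from running off.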